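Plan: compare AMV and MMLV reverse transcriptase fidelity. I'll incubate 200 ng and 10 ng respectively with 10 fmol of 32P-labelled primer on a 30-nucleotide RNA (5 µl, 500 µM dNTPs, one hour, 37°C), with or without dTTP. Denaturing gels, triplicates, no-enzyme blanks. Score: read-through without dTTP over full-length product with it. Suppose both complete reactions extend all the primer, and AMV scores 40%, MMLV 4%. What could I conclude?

Your gel reports how many labelled primers got past the template A positions within an hour. It does not identify the nucleotide inserted, or show how fast correct insertion was. Fidelity depends on the ratio of incorrect to correct incorporation efficiencies, so that missing rate matters.

Both complete reactions have used all the primer, and could have finished in one minute or fifty. Dividing by them therefore corrects for none of the difference in enzyme activity, while the reactions without dTTP keep accumulating product. You have roughly 1.3 pmol of AMV (about 160 kDa) and 0.13 pmol of MMLV (about 75 kDa), a tenfold molar difference.

Imagine that the enzymes had identical fidelity. With simple first-order bypass, 4% corresponds to a rate of about 0.04 per hour, and 40% to about 0.5. Roughly twelvefold more effective activity would reproduce your entire result. Both enzymes exceed the primer, so rates need not scale directly with amount, but rebinding and extension at a mismatch can depend strongly on concentration. The imbalance is large enough to explain everything.

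Read-through could also occur without mispairing. Just 0.01% dTTP or dUTP in one 500 µM nucleotide, including dUTP from deaminated dCTP, supplies 50 nM against your 2 nM primer. More active enzyme could scavenge this faster and give the same band. No-enzyme blanks would remain clean either way.

You could conclude only that 200 ng of AMV gives more read-through than 10 ng of MMLV under these conditions, and not that AMV is tenfold less faithful, or less faithful at all. Titrate both enzymes and use short time courses to match their correct-incorporation activity well before the primer runs out. Then compare incorrect with correct incorporation efficiency (Vmax/Km) at the same site for each enzyme, using high-purity, dUTPase-treated nucleotides. Sequencing the read-through product would confirm that it contains real errors.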